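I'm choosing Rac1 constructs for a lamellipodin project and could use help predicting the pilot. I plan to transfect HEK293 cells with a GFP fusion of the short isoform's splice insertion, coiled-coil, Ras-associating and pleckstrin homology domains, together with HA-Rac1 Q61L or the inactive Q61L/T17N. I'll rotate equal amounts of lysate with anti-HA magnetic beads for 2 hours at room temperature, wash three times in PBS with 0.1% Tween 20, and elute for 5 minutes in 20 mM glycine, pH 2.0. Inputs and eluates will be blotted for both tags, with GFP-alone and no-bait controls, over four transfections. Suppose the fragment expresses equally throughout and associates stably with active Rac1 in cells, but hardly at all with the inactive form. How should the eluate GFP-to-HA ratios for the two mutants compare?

I'll follow the fragment from the cell to the blot. It starts out equally abundant in both samples, but substantially bound to Rac1 only with Q61L. After lysis, I wonder whether that complex survives two hours at room temperature and three washes. Q61L hydrolyses GTP very poorly, so it should stay active, provided the lysis buffer contains magnesium and protease inhibitors and is not dominated by EDTA. Some fragment will be left in the supernatant and washes, but erasing the contrast would require nearly all of it to dissociate. That is unlikely for a stable association in such mild washes. The T17N substitution impairs nucleotide and magnesium binding, so the double mutant should not become active in the tube.

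Next comes elution. Glycine at pH 2 should disrupt both the antibody interaction and the complex, though some HA-Rac1 may stay on the beads. Both mutants carry the same tag, so I expect similar fractional recovery. Acid quenches GFP fluorescence, but a blot detects the polypeptide, so that costs nothing once the eluate is neutralised. The double mutant may be less abundant, which dividing by HA largely handles as long as its band is measurable and the no-bait background is low.

I also consider whether another lysate protein bridges the two. That is possible, and this experiment cannot exclude it. However, a bridge that depends on active Rac1 delivers GFP to the same eluate, so it would limit a claim of direct binding without changing the comparison.

I expect a clearly higher eluate GFP-to-HA ratio for Q61L than for Q61L/T17N, with the double mutant's GFP band near the control background. The exact fold difference will depend on that background. This would support activation-dependent association and make the pair suitable for your project, while showing direct binding would take purified proteins.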